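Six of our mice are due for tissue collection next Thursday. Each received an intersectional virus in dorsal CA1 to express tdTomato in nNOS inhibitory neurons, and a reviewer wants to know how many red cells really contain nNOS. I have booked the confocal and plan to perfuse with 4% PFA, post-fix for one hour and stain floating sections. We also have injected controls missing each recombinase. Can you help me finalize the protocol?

The most important revision is to lower the PFA concentration. A short post-fix still follows a 4% perfusion, which may mask nNOS epitopes. You could miss about half the detectable somata and understate your specificity.

1. Prepare 1% PFA in 0.1 M phosphate buffer, pH 7.4.
2. Before Thursday, deeply anesthetize and decapitate a spare labeled mouse. Immerse hippocampal blocks at 4°C for one, two or four hours. These times are unvalidated, so select the shortest that keeps morphology and tdTomato intact throughout.
3. Collect the cohort and controls that way, reserving some blocks for 4% PFA. The supporting evidence is slim, and this shows the benefit with your antibody.
4. Rinse promptly, support the soft tissue in agarose, cut 50 µm sections and stain everything together.
5. Using thin optical planes, obtain 100 × nNOS-positive red somata / all red somata for every mouse.

Expect pyramidal cells to stain too, which rules them out as negative controls. Give the reviewer the fixation conditions, and explain that the percentage is a lower bound because some cells show nNOS only in processes.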